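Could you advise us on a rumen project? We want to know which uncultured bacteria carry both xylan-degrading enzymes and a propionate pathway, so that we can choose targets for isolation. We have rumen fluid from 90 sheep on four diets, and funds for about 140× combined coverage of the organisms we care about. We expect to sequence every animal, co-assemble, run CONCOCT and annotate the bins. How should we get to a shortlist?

Your shortlist depends on genes landing in the right genomes. At roughly 1.5× per sheep, noise and pseudocounts distort CONCOCT's log coverages, potentially linking pathways from different organisms.

1. Either sequence four sheep per diet at about 9×, keeping individual coverage profiles, or retain all 90 and bin raw counts with MetaGen, whose multinomial mixture profits from more animals.
2. Experience with this trade-off is inconsistent, so test both options on simulated rumen reads totalling 140× before ordering.
3. Screen bins for completeness and contamination using single-copy genes, then shortlist clean ones carrying both functions.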